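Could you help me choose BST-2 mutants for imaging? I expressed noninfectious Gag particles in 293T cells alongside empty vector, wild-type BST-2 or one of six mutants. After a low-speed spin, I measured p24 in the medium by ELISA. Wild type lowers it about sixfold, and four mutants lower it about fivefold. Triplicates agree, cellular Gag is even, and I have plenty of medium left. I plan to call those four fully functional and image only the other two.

The usual approach is to rank mutants by p24 in cleared medium, but the ELISA also counts capsid outside particles. BST-2 tethers particles without necessarily holding back free antigen, which may make up most of a restricted sample. Your sixfold effect could be twentyfold or more in particles, and a partly defective mutant could look like wild type. Findings differ between labs, so test this before dropping those four.

1. Save an aliquot of every cleared supernatant, including the vector control.
2. Spin equal volumes of the remainder at 23,000 g for three hours. Alternatively, ultracentrifuge through 20% sucrose to reduce soluble carryover.
3. Assay input, pellet and remaining supernatant, multiplying each concentration by its volume. Check that the two fractions add up to the input, because losing a small pellet makes a mutant look too potent.
4. Calculate f = pellet antigen / input antigen separately for each construct.
5. Rank the constructs by the vector-to-construct ratio of pellet antigen, accounting for cellular Gag. Pellet ratio = medium ratio × f(vector) / f(construct). Use each construct's own f, since there is no universal correction factor.
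6. Confirm by immunoblot, serially diluting the vector pellet until its capsid band matches the restricted one. Compare Gag processing too, because many ELISAs detect uncleaved Gag poorly.

Choose for imaging any mutant whose pellet ratio falls reproducibly short of wild type. These ratios reflect particle numbers provided that Gag content per particle is comparable. If f proves similar across all conditions, your original ranking stands.

Until then, describe your results as fold changes in supernatant antigen and probable lower bounds on the particle effects. They cannot yet establish full function or give a percentage of particles retained.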